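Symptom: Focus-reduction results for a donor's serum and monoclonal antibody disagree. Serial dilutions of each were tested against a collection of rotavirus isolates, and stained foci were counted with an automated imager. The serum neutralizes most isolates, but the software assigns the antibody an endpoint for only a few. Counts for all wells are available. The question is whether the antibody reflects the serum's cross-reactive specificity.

The usual analysis compares 50% focus-reduction endpoints, which fails when an antibody can eliminate only a minority of foci. An isolate whose count drops by a third and then stays level gets the same label as one that is untouched. Higher doses will not fix this, and a true specificity match may be discarded.

1. Let the curve shapes determine the endpoint. Convert counts to percent reduction against virus-only wells and fit y = T/[1 + (m/c)^h], estimating the maximum T, midpoint m and slope h over concentrations c. When several maxima lie near or below 50%, switch every isolate to IC20. Stay with the 50% endpoint when foci are almost abolished.

2. Solve for an absolute 20% reduction: IC20 = m × [20/(T − 20)]^(1/h). An isolate is sensitive if T is over 20 and the reduction grows with dose, repeats between runs and reaches 20% by the top concentration.

3. Establish that this exceeds counting noise, which is substantial in wells with few foci. The cutoff rests on sparse HIV evidence and needs checking in your assay. Titrate an irrelevant antibody identically on all isolates and require no IC20s. Confirm that weak neutralizers stay narrow. Move the cutoff above control scatter if necessary, without regard to serum agreement.

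4. Cross-tabulate sensitive isolates with those meeting your preset serum positivity criterion. Compute Spearman's correlation of IC20 against serum ID50, the reciprocal dilution that halves the foci. Resistant isolates share the weakest rank. Expect matching calls and a strong inverse relationship if the specificity is shared.

5. List each isolate's maximum reduction, plus coverage at IC20, IC50 and IC80.

6. Seek confirmation with already characterized epitope variants. Those insensitive to the antibody should be less sensitive to serum too.

Agreement says nothing about protection. Where the antibody cannot halve the foci, it cannot alone explain the serum titer, although more potent members of its lineage might.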